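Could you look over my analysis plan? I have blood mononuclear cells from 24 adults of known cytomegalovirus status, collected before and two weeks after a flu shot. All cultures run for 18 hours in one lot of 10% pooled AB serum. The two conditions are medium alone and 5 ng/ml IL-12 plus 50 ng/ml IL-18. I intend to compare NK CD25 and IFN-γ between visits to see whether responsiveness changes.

Your plan is sound. Pooled serum causes trouble when influenza antigen is the stimulus, because its existing IgG supports CD107a and CD25 at both visits, leaving little difference. That calls for paired plasma to assess antibodies, and IFN-γ in intact and IgG-depleted serum to assess cells.

Your wells contain no influenza antigen for that IgG to bind. Keep your serum, thaw visits together, subtract medium-only values and compare within donors, grouped by cytomegalovirus status. Vaccine effects differ among laboratories, so confirm any change with a second set of aliquots.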